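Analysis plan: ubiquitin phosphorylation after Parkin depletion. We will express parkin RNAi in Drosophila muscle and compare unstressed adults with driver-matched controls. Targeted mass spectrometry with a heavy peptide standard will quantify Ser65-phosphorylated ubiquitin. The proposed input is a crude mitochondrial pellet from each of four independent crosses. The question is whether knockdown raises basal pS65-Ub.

Input qualification will precede any test of knockdown. In untreated parkin nulls, crude fractions show no substantial pS65-Ub increase even by mass spectrometry, although whole-lysate blots show a strong one. Lysate also reveals accumulation after muscle RNAi, and pellets could miss it here too. A peptide standard added after isolation cannot correct for that.

One batch per genotype will be divided. Half will undergo the proposed enrichment. The remainder will be bead-beaten in cold RIPA with protease and phosphatase inhibitors, at 15 flies per 180 µL, rested on ice for 10 minutes, and cleared at 21,000 × g for 5 and then 10 minutes. We will immunoblot 30 µg of every preparation on a single membrane, with a Pink1-null specificity control, and quantify a single exposure.

The acceptance criterion is that pellets retain the knockdown's excess over control seen in lysate. It applies equally whether a shortfall reflects discarded organelles or a mark removed during handling.

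If pellets qualify, they will proceed to mass spectrometry. Otherwise, whole-lysate immunoblotting will supply the primary endpoint.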